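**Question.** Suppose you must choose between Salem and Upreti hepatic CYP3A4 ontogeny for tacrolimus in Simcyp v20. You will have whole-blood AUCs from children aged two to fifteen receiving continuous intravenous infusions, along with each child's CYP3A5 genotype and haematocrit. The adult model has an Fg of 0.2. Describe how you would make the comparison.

**Model answer.** Variation in CYP3A5 is the obvious concern, but the genotypes are available and can be matched in the simulation.

A subtler issue is that choosing one component also imposes another, whose error can then be blamed on the first. Version 20 couples Salem to a maturing intestine and Upreti to no intestinal ontogeny. With oral tacrolimus, insufficient gut activity can inflate exposure and make a sound liver function fail. Laboratories differ on this, so oral studies should check it.

That mechanism requires the dose to cross the gut wall before reaching the circulation. An infusion does not, so Fg drops out and AUC equals dose divided by clearance.

I would therefore select each hepatic profile in turn, leaving the intestinal defaults alone. I would calculate predicted-to-observed ratios and regress them on age, preferring a slope near zero and low absolute average fold error, with up to 2 acceptable and up to 1.25 good.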